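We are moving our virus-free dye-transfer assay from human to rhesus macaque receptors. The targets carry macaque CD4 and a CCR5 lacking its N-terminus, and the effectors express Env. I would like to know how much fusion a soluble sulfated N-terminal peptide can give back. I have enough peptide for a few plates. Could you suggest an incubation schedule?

Add 200 μM peptide as you mix the cells. Hold for two hours at the warmest temperature that prevents fusion with peptide present, then give two hours at 37°C without washing. Try about 27°C, since truncated CCR5 engages poorly at the 18°C suited to intact CCR5.

Engagement appears to take hours and to require bound peptide, so late addition wastes the hold, while immediate warming can understate rescue severalfold. The evidence is narrow, so establish the arrest temperature for your macaque receptors and include late-peptide and direct 37°C wells.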